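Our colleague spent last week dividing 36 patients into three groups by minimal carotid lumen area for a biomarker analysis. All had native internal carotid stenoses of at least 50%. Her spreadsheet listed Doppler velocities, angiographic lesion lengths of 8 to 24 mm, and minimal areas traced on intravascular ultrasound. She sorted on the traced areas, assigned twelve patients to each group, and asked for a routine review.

Her grouping can go ahead unchanged. Had she inferred tightness from Doppler, the spread of lengths would matter: from roughly 7 mm, longer lesions show higher velocities at equal area and so appear too narrow. That would call for modelling velocity against length divided by area. However, she sorted on directly imaged areas, and velocity never entered the assignment, so there is nothing to correct. Laboratories disagree about the length effect, and she should check it in her paired measurements if she later adds patients without traced areas.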